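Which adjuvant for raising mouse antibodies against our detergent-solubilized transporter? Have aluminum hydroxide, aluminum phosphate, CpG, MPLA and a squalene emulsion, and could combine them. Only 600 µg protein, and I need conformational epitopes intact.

I'd use MPLA plus CpG in an aqueous mix. Aluminum surfaces can distort a fragile transporter, and squalene droplets can draw away its detergent.

- Give five mice 10 µg protein, 10 µg MPLA and 20 µg mouse-active CpG each, subcutaneously on days 0, 21 and 42. With an adjuvant-free final boost for hybridomas, that leaves 400 µg for screening.
- Mix just before injection, keeping detergent above its CMC, and check a trial mix by ligand binding if possible. If your detergent is LDAO, it may precipitate CpG, though not always. Spin CpG in buffer with and without it, and switch detergent if supernatant A260 drops.
- If the protein is fragile, reconstitute it into MPLA liposomes, since detergent dilutes away after injection.
- If day 35 titers are weak, boost with the emulsion added, accepting some unfolding risk.

Screen on expressing cells or nanodiscs, counterscreening against denatured protein, because coating ELISA plates directly can destroy conformational epitopes.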